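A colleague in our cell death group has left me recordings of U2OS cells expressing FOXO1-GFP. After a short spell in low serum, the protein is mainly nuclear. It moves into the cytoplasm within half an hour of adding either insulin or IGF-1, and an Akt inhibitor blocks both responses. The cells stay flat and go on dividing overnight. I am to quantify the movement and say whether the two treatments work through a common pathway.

Would anything here let proteins spill out of nuclei indiscriminately? If these were lethal treatments, I would image a related nuclear protein under each one, since an inhibitor might block the shift just by keeping cells alive. But these cells received growth factors and kept dividing, so release caused by dying does not apply.

I'll proceed normally, measuring the background-subtracted cytoplasmic fraction over time, with and without inhibitor, across replicate wells. I can read the shared block as support for Akt-dependent export, which is how FOXO1 is known to behave.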